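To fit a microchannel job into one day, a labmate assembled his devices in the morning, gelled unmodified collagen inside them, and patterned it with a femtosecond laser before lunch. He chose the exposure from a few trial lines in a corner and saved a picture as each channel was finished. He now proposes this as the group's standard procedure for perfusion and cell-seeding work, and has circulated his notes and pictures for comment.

The procedure needs to span two days. It relies on cavitation, so each channel begins as a bubble and survives only if the collagen holds its shape unaided. Gel used just after setting fails to do so, and the entire lumen can be lost. His pictures cannot reveal this, since gas may prop a channel open for as long as two hours. I would revise it as follows.

On the first day, treat glass and PDMS with aminosilane and afterwards glutaraldehyde, which keeps collagen from pulling away. Cast and warm the gel until set. **Then age it for about 24 hours without letting it dry.** This change matters more than any other.

On the second day, redo the trial lines in aged material. Suitable opening settings are a 40× water objective of 0.8 NA and 800 nm illumination at 1.2–1.4 W. For unchanged optics, exposure is proportional to power over scan speed. Too little leaves a trace no more than about a micron wide, whereas cavitation yields roughly 8–10 µm. The boundary may lie near 2 × 10⁵ J/cm² but must be found on our instrument. Give each layer its own setting, as horizontal channels taper off in size over depths of 50–200 µm.

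Choose the width for the cell type, beginning around 8 µm for single file. Going smaller impedes entry, and going to 12 µm gains connectivity at the price of cells entering in groups.

Write, wait out the bubbles, and take confocal reflectance cross-sections. Next, perfuse fluorescent beads of roughly 0.5 µm while there are no cells to obstruct them. Anyone finding collapsed channels should establish the gel's age before blaming beads or pushing harder.

The procedure should also state its limits. The benefit is known only qualitatively, for rat-tail collagen at 4 mg/ml. For another gel, much wider channels or a quicker turnaround, pattern several ages identically and adopt the earliest that dependably remains open and passes beads once free of gas.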